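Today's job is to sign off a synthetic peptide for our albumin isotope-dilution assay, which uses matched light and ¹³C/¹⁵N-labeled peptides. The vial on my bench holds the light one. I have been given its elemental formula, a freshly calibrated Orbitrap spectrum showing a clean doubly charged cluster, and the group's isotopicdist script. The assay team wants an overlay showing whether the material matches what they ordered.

Is the script suitable? I would question its masses if I were pushing the abundances toward 100% ¹³C and ¹⁵N, where isotopicdist may misplace peptide peaks by several ppm. But this vial holds the light peptide, so the natural-abundance defaults apply, and I can use the script as it stands. I'll simulate the formula, convert each neutral mass M to m/z = (M + 2 × 1.007276)/2, and scale both patterns to their tallest peaks. If positions and heights agree within our usual limits, I'll sign it off.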